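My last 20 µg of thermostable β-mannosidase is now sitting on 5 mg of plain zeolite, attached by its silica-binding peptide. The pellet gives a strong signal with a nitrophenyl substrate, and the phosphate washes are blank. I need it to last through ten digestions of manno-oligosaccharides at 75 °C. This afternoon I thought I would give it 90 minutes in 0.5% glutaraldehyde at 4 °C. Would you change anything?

I would raise the glutaraldehyde to 10%. At 0.5%, something like half of your enzyme could remain free to leach. Plain zeolite has no amines to bond with, so you need the proteins joined into a mesh, and a dilute, cold treatment builds too little of it. Your blank washes show only that the peptide holds in buffer.

Save a little untreated suspension first. Take up the remaining pellet in 60 µL of 50 mM phosphate, pH 6, mixed with 40 µL of 25% glutaraldehyde. Keep your time and temperature, rotate throughout, and finish with three 500 µL washes. Expect some clumping.

Then put small treated and untreated samples through three five-minute changes of room-temperature 1 M betaine, pH 6. Only the untreated one should release enzyme. Compare liquid and particle activities with the starting value. Release calls for further crosslinking, while a lower sum suggests damage or limited access.

This dose is not established as best for your mannosidase, so track both samples through your actual digestions.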